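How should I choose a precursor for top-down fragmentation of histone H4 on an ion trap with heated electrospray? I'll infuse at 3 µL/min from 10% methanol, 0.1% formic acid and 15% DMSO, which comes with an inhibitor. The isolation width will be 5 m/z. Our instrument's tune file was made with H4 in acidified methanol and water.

You'll be isolating one narrow target from a mixture that the tune file wasn't made for. Changing a solvent can change which ion is most abundant, so an inherited target may become a minor peak. Here that could mean feeble fragment spectra, wrongly blamed on collision energy.

Don't aim for a higher charge just because DMSO is involatile. At 5–15% it can take charge off small, acid-unfolded heme proteins, about two to three charges near 15%, probably by compaction. Reports conflict, and H4 in a trap may behave differently.

So first record a full spectrum in your exact 15% mixture, with the source set as it will be for the experiment. Look especially at higher m/z than usual. Isolate the tallest charge state in that spectrum, and only then optimise the collision energy.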